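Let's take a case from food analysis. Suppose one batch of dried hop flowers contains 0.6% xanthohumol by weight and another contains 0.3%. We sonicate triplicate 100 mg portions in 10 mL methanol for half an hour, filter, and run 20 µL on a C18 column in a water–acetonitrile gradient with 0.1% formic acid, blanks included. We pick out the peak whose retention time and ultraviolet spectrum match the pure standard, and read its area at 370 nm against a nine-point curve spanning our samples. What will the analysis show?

Methanol extracts xanthohumol readily, and the C18 column separates it from other hop constituents largely by hydrophobicity. As a chalcone, it absorbs strongly near 370 nm, and within the calibrated range its peak area is proportional to concentration.

Hop extracts are complex, so we might wonder whether another compound could pass for it. To distort our result, that compound would have to elute at the same time, absorb appreciably at 370 nm, leave the spectrum looking unchanged and be reasonably abundant. The likely candidates fail these conditions. Isoxanthohumol and the prenylnaringenins absorb mainly near 290 nm and elute separately, while the bitter acids elute later and have different spectra. Related chalcones have similar spectra, but they are much less abundant and normally resolve in a gradient. We can therefore accept the match to the standard.

With essentially complete extraction, 100 mg of the richer batch gives 0.6 mg in 10 mL, or 60 µg/mL, and the other gives 30 µg/mL. Our 20 µL injections thus contain 1.2 and 0.6 µg, both easily measured.

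We will see a clear xanthohumol peak in both extracts and none in the blanks, with about twice the area for the first batch. The curve will return values close to 0.6% and 0.3% by weight, with triplicates typically agreeing to within a few percent of their mean.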